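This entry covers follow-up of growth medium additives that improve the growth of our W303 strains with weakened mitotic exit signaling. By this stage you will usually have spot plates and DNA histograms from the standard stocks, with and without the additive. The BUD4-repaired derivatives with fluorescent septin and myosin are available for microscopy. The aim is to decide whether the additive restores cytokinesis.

1. Test healthy and defective cells, with and without additive, carrying either repaired or native truncated BUD4. Repair can alter rescue: hyperactive Tem1 restores septin clearance and growth under DMA2 overexpression with both alleles, but division by cytometry only with the truncation.
2. Confirm the untreated defect in each background, or there is nothing to rescue.
3. Score clearance, constriction, 1C return and growth separately, because neither constriction nor colonies prove timely division.
4. Conclude per allele, since pooling can fake complete rescue. Whether additives show this dependence is unknown, so check each.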